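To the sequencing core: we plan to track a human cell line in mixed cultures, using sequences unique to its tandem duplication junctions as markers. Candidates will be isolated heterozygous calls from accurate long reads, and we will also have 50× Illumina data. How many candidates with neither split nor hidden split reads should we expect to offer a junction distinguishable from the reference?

That depends on whether failing to emerge from a workflow means never having entered it. Recovery often varies from sequence to sequence, so the output can be a poor inventory. An even pool of synthetic genes, for example, can lose many members during bacterial cloning. The reason is unknown, but the missing designs were in the starting tube.

Your genome is that tube, and the correctly read junctions are the colonies. Taking unsupported candidates to have no novel sequence would throw away possible markers. For isolated human duplications, about three quarters of the unsupported ones have junctions that a short read could distinguish. Very few accurate Illumina reads cross them, probably because they are sequenced poorly.

We suggest sorting your candidates individually. We would assemble each variant haplotype with 2 kb on either side, accepting it only with three closely matching spanning reads and no residual variants. We would then test every read-length breakpoint window against the reference with and without the duplication, and count actual reads that cross perfectly. Set aside junctions where under 30% of windows favour the duplication. Keep those reaching 50%, but where fewer than five perfect reads cross, mark them as probably poorly sequenced and validate your readout before relying on them.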